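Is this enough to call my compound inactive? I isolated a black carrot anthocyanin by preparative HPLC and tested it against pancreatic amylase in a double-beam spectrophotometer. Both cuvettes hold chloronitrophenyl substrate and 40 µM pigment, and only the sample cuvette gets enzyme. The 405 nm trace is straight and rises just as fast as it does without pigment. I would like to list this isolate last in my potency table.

Hold off. Black carrot isolates can inflate apparent chloronitrophenol release and mask inhibition. Your reference cuvette is just an enzyme-free blank, so it misses anything that requires product.

Use single-injection calorimetry at 37 °C. Inject amylase to about 5 nM into 1 mM substrate containing 0, 40 or 100 µM isolate, and record until power returns to baseline. Look for a weaker, longer signal with similar total area. If that appears at 40 µM, your cuvettes missed real inhibition, and your table should use calorimetry. Experience differs among labs, so let your own runs decide.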